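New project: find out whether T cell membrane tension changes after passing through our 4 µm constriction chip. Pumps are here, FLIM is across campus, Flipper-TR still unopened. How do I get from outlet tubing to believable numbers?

Stain the cells alive, fix them at the outlet and carry them over. Tension can relax within seconds to minutes, but lifetime differences can survive prompt fixation. This is unproven in T cells, so check it first.

Spend a session getting the probe working in a dish. Dissolve it to 1 mM in anhydrous DMSO, aliquot and store at minus 20 °C. Stain at 1 µM for 40 minutes at 37 °C in serum-free imaging medium. Ask for pulsed excitation near 485 nm at 20 MHz and emission around 575 to 625 nm. Mask the plasma membrane at the equator, aim for about 10,000 photons per cell, fit two exponentials and report the longer lifetime. Diluting the medium by half with water should raise it, and adding 200 to 300 mM sucrose should lower it. Then check that cells fixed while swollen in half-strength PBS read higher than those fixed in full-strength PBS.

For the chip, run prestained cells at roughly one to two million per mL, keeping probe in the medium and priming with it, since PDMS and tubing soak up dye. Collect brief fractions through short tubing into paraformaldehyde (4% final), within a minute of passage. Leave for 15 minutes at room temperature, rinse twice, settle on polylysine-coated glass and image that day at a consistent delay.

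Your key control is a wide channel with the same tubing, handling and fixation. Keep temperature constant, exclude damaged cells with a fixable far-red viability dye, and avoid anti-CD3 or polylysine for holding live cells, as both perturb the membrane. Record diameters too, because 4 µm squeezes an activated blast much harder than a resting cell. Start with 30 cells per condition from each of three donors or cultures, treating those as your replicates.

Flipper also reports lipid composition, so fix further aliquots after 10 and 20 minutes of recovery. A shift that relaxes is much easier to attribute to tension. Report relative lifetime changes only.

If the fixed osmotic pair won't separate, or you need the first seconds, take the pumps to the FLIM. Use a coverslip-bottomed chip with a wide chamber or traps after the constriction, stop the flow with a nearby valve, and image upstream and downstream, recording the time since passage. If the cells won't stay put, pool photons from many passing cells at set positions.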